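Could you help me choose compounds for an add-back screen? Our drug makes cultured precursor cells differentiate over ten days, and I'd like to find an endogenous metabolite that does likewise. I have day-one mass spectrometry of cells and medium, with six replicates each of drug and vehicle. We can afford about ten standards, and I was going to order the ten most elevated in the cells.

Before ordering, run a small targeted experiment including a related drug that reaches its target but doesn't cause differentiation. Measure your depleted metabolites alongside the elevated ones, and prefer whichever respond only to your drug. Even huge shared responses belong last. A depleted metabolite might work because the cells are exporting it, so extract every candidate's trace from the raw medium files, ignoring intensity limits. A rise there earns promotion, while absence disqualifies nothing. This strategy rests on little evidence, so let dose curves for differentiation and viability decide.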